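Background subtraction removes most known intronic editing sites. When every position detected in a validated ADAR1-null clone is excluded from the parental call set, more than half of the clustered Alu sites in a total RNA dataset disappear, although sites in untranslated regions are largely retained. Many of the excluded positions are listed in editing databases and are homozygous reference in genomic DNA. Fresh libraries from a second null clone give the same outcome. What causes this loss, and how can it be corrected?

The subtraction is most likely removing real sites that ADAR2 still edits in the null cells. ADAR2 is nuclear and can act on many of the same intronic Alu duplexes as ADAR1, so excluding every detected position discards a site even if its editing falls from 30% to 1%. The reference genotypes argue against SNPs, and the second clone makes incomplete knockout unlikely.

A permissive detection threshold can add to the loss, because one erroneous or misassigned read may be enough to blacklist a position. ADAR2 contributes little in some lines, so distinguish these causes by examining the excluded sites in the null libraries. A-to-G changes well above other mismatch types and shared between clones indicate residual editing, whereas isolated reads near the error rate indicate noise.

In either case, replace subtraction with a quantitative comparison. Call sites in the parental samples, filter using genomic DNA and base and mapping quality, then count edited and unedited reads at those positions in every library. Require about 20 reads per sample and test replicates with a beta-binomial model, pooling sites within each Alu where coverage is thin. Classify sites as ADAR1-dependent, partly dependent or persistent (source unresolved), leaving poorly covered ones unclassified.

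This needs no new sequencing. If you need to confirm the source of the residual editing, knock down ADAR2 in a null clone. To judge false calls, use an ADAR1/ADAR2 double knockout as the editing-free background. Start by accepting well-covered clusters that lose at least 85% of their parental editing there, whatever the single knockout shows. Treat unchanged clusters as false and intermediate ones as ambiguous.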